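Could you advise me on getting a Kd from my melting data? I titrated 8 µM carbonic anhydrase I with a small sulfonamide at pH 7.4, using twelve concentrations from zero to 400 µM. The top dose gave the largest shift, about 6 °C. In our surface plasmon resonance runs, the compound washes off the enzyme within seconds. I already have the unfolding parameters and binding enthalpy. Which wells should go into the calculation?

Use them all. High doses mislead when a picomolar binder's Tm levels off at one equivalent, possibly because release lags behind heating. Your compound leaves within seconds, so binding has time to equilibrate during an ordinary scan.

Fit the usual depletion equation, Lt = (Ku − 1)[Kd + Pt/(2Ku)]. Lt and Pt are total ligand and protein, and both Kd and the unfolding constant Ku are evaluated at each Tm. Hold your unfolding parameters fixed, use the binding enthalpy to refer Kd to your reporting temperature, and inspect the residuals as you normally would.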